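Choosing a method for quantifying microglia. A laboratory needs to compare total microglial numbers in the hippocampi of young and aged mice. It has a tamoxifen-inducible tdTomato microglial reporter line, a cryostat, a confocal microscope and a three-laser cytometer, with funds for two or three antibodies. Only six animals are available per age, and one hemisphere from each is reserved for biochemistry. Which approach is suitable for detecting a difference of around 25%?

The best choice is stereological counting of Iba1-stained sections using the optical fractionator. It estimates total number per hippocampus independently of tissue shrinkage or atrophy. Flow cytometry is better for phenotyping, but dissociation recovers only a fraction of microglia, and an age difference in recovery could mimic or conceal a 25% change.

Perfuse with cold PBS, remove the biochemistry hemisphere, and fix the other in 4% paraformaldehyde for 24 hours, balancing left and right between groups. Cryoprotect in 30% sucrose and cut 50 µm sections through the entire hippocampus. Stain every sixth section from a random start, giving about ten per animal, and keep the remaining series as spares.

Buy anti-Iba1, a far-red secondary and, if funds allow, anti-P2RY12 to check identity in a spare series. Count Iba1-positive cell bodies by their DAPI-stained nuclei, excluding meningeal, perivascular and choroid plexus macrophages. Use tdTomato as confirmation, since recombination may differ with age, and give both groups the same tamoxifen schedule, ending about four weeks before collection. Aged tissue contains lipofuscin that can resemble labelling, so examine an unstained section and test a quencher first.

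Collect confocal stacks with a 40× or 63× oil objective at 1 µm steps on a randomly placed grid. Start with 100 × 100 µm frames spaced 400 µm apart and a 20 µm disector with guard zones, measuring the mounted thickness. Adjust the spacing to count 200 to 300 cells per animal, blind to age, then divide by the section, area and thickness sampling fractions. Fiji is adequate for this. If the hippocampus is incomplete, report density in matched regions instead.

Six animals per group gives roughly 80% power to detect a 25% difference at a two-sided 5% significance level, provided the standard deviation between animals is no more than about 14% of the young mean. That is achievable but leaves little margin, so match for sex, stain both ages together and treat each mouse as one observation.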